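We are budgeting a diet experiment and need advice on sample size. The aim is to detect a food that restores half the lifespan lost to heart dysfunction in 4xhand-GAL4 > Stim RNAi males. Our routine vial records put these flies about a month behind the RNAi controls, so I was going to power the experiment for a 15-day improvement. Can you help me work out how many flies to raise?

Re-estimate that month before calculating anything. This genotype also develops damaged wings, probably because hand is expressed in the pumps serving them, and the lifespan gap can be inflated about 2.5-fold. Your 15-day target could exceed the entire cardiac deficit. A less sticky food might even appear protective by trapping fewer flies.

Run a pilot in which knockdown and control males all lose both wings on the day they eclose, under matched brief anesthesia. Follow at least three independent cohorts of roughly 30 per genotype at 25 °C, with up to ten per vial, transferring and scoring every three days. Include winged groups, since the inflation factor is too weakly established to use as a correction. Check that tinC-GAL4, which does not harm wings, gives a deficit near the clipped one.

Then set your target gain to 0.5 × (wingless control median − wingless knockdown median). Simulate power from the pilot's survival times and cohort variation, expecting to need considerably more flies. Clip every arm of the diet experiment too, and confirm promising foods with tinC-GAL4.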